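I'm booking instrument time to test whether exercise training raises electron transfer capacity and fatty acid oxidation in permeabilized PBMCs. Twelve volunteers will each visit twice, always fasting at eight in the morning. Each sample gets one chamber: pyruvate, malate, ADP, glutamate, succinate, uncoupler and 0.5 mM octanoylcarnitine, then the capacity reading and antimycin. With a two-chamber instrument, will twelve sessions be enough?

Variation from meals and time of day is the obvious concern, but your fasting morning visits take care of that. The booking depends more on getting two measurements from one accumulating mixture. That economy works only if the ingredient added for one measurement leaves the other intact. Otherwise every run carries a bias that replication won't remove.

In your sequence, the fatty acid substrate arrives just before the capacity reading, and 0.5 mM octanoylcarnitine can depress uncoupled flux in PBMCs. The observation is thinly documented and unexplained, so you can't assume an equal loss at both visits. A change in inhibition could pass for a training effect. Nor can so late an addition measure fatty acid oxidation capacity.

Book twenty-four sessions, with both chambers devoted to one sample. Measure capacity in the first, using your sequence without octanoylcarnitine. In the second, before any uncoupler, add ADP and 0.1 mM malate, then octanoylcarnitine and cytochrome c, and subtract the low-malate rate to obtain fatty acid oxidation. If cell yields force you down to one chamber, start with that coupled sequence and then add the remaining substrates and uncoupler. In that case, reserve a few sessions beforehand to check its uncoupled rate against matching runs free of octanoylcarnitine.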